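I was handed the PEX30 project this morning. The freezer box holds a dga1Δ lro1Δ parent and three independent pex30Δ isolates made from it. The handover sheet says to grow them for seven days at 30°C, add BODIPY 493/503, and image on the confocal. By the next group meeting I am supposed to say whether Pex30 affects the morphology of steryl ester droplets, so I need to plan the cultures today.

Would I see a defect if there were one? These cells make no triacylglycerol, and at 30°C their droplets are sparse and small. Even a seipin knockout would look nearly normal, so I could spend a week earning a false negative.

The temperature is what I must change. At 37°C the cells build up more steryl ester and more droplets, and 24 hours is enough. I'll dilute overnight cultures to OD600 0.1 in inositol-free synthetic medium with 2% glucose and shake at 200 rpm, three replicates each, keeping matching flasks at 30°C. I also need ldb16Δ in this background as a positive control, and I must confirm that everything reaches stationary phase alive.

I'll size roughly 1,500 droplets per genotype and count them in 100 or more cells, zeros included. I want full histograms, because a mean can hide both extremes.

Unless the warmed parent gains droplets and ldb16Δ looks clearly wrong, I won't call anything negative. Pex30 needn't behave like seipin, though, and heat also alters membrane lipids, so I'll word my conclusion cautiously.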